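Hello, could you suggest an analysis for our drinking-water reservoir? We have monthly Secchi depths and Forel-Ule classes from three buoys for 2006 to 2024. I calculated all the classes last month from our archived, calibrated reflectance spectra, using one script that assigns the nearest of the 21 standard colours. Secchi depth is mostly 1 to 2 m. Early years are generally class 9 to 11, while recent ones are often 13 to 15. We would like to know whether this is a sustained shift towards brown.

The standard choice is a seasonal Kendall test, whose weakness is that it cannot distinguish changing water from a changing measuring scale. That matters when early observers held only the Forel tubes (1-11) and later gained the Ule tubes (12-21). Your classes all came from spectra through one script with all 21 colours available, so that ceiling never existed. Use the standard test on every year.

1. Apply your normal quality checks for glint and poor illumination, using the same rules throughout.
2. Plot monthly classes and annual medians for each buoy to see whether the rise is gradual, abrupt or confined to a few years.
3. Run the test for each buoy, comparing like months and correcting for tied values and serial dependence.
4. Check that the buoys agree in direction before giving a reservoir-wide result.
5. Report tau, its significance and the change in median class, with the Secchi trend for context.

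If the rise is significant and persists through recent years, describe it as a sustained shift towards browner water.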